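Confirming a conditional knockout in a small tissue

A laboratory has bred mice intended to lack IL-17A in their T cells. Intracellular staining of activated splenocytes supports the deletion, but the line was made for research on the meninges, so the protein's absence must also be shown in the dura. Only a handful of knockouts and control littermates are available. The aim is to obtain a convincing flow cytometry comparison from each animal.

A mouse dura yields few T cells, and they are reported to survive stimulation substantially better within the tissue than after digestion. This matters when demonstrating absence, since a tiny surviving population may contain no positive events by chance. Activation should therefore precede dissociation.

Place each freshly peeled, whole dura in RPMI with 10% serum and 10 mM HEPES. Add PMA (20 ng/mL), ionomycin (1 µg/mL) and brefeldin A, and culture for 4 hours at 37°C in 5% CO₂. Next, release the cells with collagenase D (2.5 mg/mL) and DNase I (125 µg/mL) for 30 minutes at 37°C. Pipette, strain and wash them, then perform viability, surface and intracellular staining. Accept a negative result only if live T cells are sufficiently numerous, littermates show IL-17A, and IFN-γ confirms that the knockout cells responded.

Support for this order is limited to a qualitative report from one laboratory. It can be checked by comparing viability, live cell yield and signal under both orders in spare wild-type duras. Spleen is still stimulated as a suspension.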